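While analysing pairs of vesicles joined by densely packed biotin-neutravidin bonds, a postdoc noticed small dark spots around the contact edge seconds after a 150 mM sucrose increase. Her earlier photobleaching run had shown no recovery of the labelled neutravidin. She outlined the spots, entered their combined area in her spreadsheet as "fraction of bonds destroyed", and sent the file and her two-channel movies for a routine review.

Dark area does not measure bond destruction. Bleaching probes only diffusion, whereas water blisters stretch bonds hard enough to shove them aside intact. Dense packing keeps those blisters small and peripheral, yet they still empty of linker. She should confirm that the spots are domes in the lipid channel, then compare total background-subtracted neutravidin signal over the adhered area before and after they open. An unchanged total supports displacement, and only a deficit beyond photobleaching suggests rupture. Conservation has limited evidence behind it, so she should check each pair.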